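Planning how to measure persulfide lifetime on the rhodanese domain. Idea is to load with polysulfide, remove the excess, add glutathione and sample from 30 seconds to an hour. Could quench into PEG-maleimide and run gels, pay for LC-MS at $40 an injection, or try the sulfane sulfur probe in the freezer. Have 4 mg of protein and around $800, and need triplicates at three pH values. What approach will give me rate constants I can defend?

I'd use PEG-maleimide gels, validated by LC-MS. Eight time points in triplicate at three pH values make 72 samples, and $800 buys only 20 injections. Skip the probe, which will also see sulfur transferred to glutathione.

Load reduced, desalted protein with tenfold polysulfide for 20 minutes and desalt twice. Check that an unlabeled aliquot is monomeric on a nonreducing gel, since labeling may split sulfur-bridged dimers and make them look like persulfide. React 10 µM protein with 1 mM glutathione at 25 °C in degassed buffer with 0.1 mM DTPA, loading each replicate independently. Adjust the glutathione stock's pH first. Nine 200 µL reactions should use under 1 mg.

Pilot 0, 0.5, 1, 2, 5, 10, 30 and 60 minutes. Quench in 10% TCA so stopping doesn't depend on reaction pH, wash, and resuspend in SDS with 5 mM PEG-maleimide at pH 7. Run everything with and without DTT, since thiols also shift and only the reversible fraction reports persulfide. Include unloaded and glutathione-free controls.

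Fit each replicate to an exponential with a plateau and report confidence intervals. For second-order constants, repeat at two more glutathione concentrations per pH and take the slope, if linear. Lower the glutathione if decay is mostly over within a minute.

Spend about 12 injections confirming loading and one NEM-trapped time course, checking for glutathionylation (+305 Da). If extra cysteines make the gels unreadable, mutate them or use all 20 injections at one pH.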